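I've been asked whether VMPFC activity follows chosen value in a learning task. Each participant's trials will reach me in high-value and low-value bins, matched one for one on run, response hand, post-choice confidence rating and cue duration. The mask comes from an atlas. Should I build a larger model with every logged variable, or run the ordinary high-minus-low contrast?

The ordinary contrast offers just one explanation for the signal, which makes me pause. A lone predictor collects the credit for any omitted influence that rises with it. In learning tasks that influence is confidence: people are surer when choosing valuable options, and VMPFC follows their sureness, so the value effect can be inflated.

But that requires confidence to differ between the trials being compared. Here every high-value trial has a low-value partner with the same rating, so the contribution of rated confidence cancels in the subtraction.

I'll run the ordinary contrast. I'll model the task events as usual, extract each participant's high-minus-low cue response from the mask, and test the group mean against zero.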